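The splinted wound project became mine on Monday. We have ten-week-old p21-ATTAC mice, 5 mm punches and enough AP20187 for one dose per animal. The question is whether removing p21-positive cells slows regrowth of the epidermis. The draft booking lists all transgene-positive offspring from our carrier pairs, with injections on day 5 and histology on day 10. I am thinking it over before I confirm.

If both parents are heterozygous, about two thirds of those positive pups have just one copy. That probably means too little caspase, which would dilute any effect. I will retype them with primers distinguishing the inserted and empty locus, fill both arms with homozygotes, and pair spare homozygotes for more. A negative result from heterozygotes would only send me back to repeat it with two copies.

The dates need moving too. Cells at the cut edge start producing p21 from existing mRNA at around 90 minutes, so by day 5 I would probably have missed their contribution. I will inject 2 mg/kg or vehicle just before punching, and treat some wild types as well. My main readouts will be epidermal tongue length and area relative to day 0, over days 1–3.

Not every lab gets the same answer, so I need proof of killing in our colony. I will book extra mice for p21 protein staining at 24 hours and score the two skin layers separately. If only dermal cells disappear, my conclusion will concern only them.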